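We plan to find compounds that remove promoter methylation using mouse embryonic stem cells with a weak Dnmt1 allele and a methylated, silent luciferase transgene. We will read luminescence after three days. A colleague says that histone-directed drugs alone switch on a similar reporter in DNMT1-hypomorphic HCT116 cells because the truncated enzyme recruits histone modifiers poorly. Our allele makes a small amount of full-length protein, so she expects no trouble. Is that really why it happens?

Poor recruitment is only a possible explanation. The promoter might instead start with thinner methylation, and neither cause has been shown, so full-length protein does not clear your line.

Work from how the signal arises. Light reports luciferase expression. Expression can rise when methylation falls, but in those HCT116 cells, EZH2, EED or class I HDAC inhibitors raise it through histone marks while the SFRP1 promoter stays methylated. Therefore:

Reporter activators = activators that demethylate + activators that do not.

Light gives only the sum. A dark baseline cannot tell you the second term, since the sensitive cells are also silent without drug.

Whether your mouse cells share this sensitivity is unknown, so probe that term directly. Give them and their parental line vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine for 72 hours, then measure expression. A response to tazemetostat or mocetinostat predicts hits that leave methylation intact. A response to decitabine alone makes them less likely at that locus.

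To obtain the first term, bisulfite-sequence the promoter for every lead and count only those that lower methylation relative to vehicle.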